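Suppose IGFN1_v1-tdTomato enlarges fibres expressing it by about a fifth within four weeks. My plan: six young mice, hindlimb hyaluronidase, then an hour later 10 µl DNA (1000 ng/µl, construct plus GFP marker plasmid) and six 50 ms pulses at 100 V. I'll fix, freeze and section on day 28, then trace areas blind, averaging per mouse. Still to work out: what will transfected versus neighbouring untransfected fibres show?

Let's draw a section with fluorescent fibres among dark neighbours. Both shared the animal, enzyme, pulses and processing, so those effects largely cancel, and fixing before freezing retains the soluble GFP.

Could plasmid uptake or GFP itself change size? To erase or mimic our effect, it would have to shift area by about 20%. Ordinary reporter expression is generally well tolerated in muscle, so a much smaller shift is likely. Uptake may also favour certain fibre sizes or injured fibres, but four weeks allows substantial recovery, and comparing immediate neighbours limits regional differences. We can note central nuclei and use a reporter-only opposite leg to measure any residual offset.

We might also dilute the effect by counting green fibres that lack the construct. Co-delivered plasmids mostly enter the same fibres, so this should be modest, and we can check tdTomato directly. Even if a tenth lacked it, a 20% gain would still read as 18%.

We should therefore see transfected fibres averaging roughly a fifth larger than their untransfected neighbours, assuming that fifth refers to area, or about 10% wider. Individual fibre sizes will overlap considerably, but the paired means should favour transfected fibres in most or all six mice.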